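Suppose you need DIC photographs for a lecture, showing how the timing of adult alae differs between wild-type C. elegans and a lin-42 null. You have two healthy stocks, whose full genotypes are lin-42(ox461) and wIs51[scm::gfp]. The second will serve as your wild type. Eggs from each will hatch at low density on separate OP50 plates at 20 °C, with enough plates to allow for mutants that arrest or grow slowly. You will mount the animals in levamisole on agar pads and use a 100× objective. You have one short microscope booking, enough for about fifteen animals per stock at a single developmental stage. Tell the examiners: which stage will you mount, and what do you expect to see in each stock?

I would start with what hatches on each plate. The wIs51 animals carry a marker for seam nuclei, which should leave cuticle timing normal. The mutants lack that marker, but alae are visible by DIC alone, so this costs me nothing.

Both stocks hatch with L1 alae and lose them at the first moult. Larvae diverted into dauer would make alae again, but well-fed, uncrowded plates at 20 °C make that unlikely. Other mutants will arrest young, and the spare plates let me pass over them.

The survivors reach the third moult, where the stocks should part company. Wild-type seam cells divide again and make another smooth larval cuticle. Without LIN-42, seam cells tend to differentiate a stage early, laying down adult-type alae on the L4 cuticle. Late in L4, the wild type builds its own alae beneath the old cuticle, where DIC can reveal them, and by adulthood both stocks have them. The useful window therefore opens after the third moult and closes before the fourth begins.

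Mutants will reach that window slowly and unevenly, so hours since hatching would mislead me. I would pick by anatomy, using the reflexed gonad arms together with the vulval invagination, since the mutant vulva may itself run early. On the pad, levamisole should not erase ridges, and worms generally lie on their sides, presenting the seam to the objective. Retained cuticle could, however, obscure it.

I will mount early L4 larvae from both stocks. I expect smooth lateral cuticle in the wild type and precocious alae in most mutants, possibly in patches. I will choose mutants that have shed cleanly, and photograph each animal's gonad and vulva to document its stage. I am very sure of the wild-type appearance, and fairly sure that fifteen mutants will provide a convincing lecture photograph, though less sure of full-length alae.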